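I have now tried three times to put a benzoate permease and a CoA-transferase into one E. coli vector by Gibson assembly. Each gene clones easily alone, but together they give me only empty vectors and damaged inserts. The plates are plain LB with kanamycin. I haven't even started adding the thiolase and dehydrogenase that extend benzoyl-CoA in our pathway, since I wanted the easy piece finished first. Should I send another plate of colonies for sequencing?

Build the four-gene plasmid instead, adding the thiolase and dehydrogenase in the same reaction. Your easy piece is probably harming the cells that receive it. Background expression, fed by trace aromatic acids in LB, can strand their scarce CoA as benzoyl-CoA, so further screening will tend to find more broken inserts. The downstream enzymes make thioesters that hydrolyze more readily, returning CoA, and even weak activity may suffice. This explanation is likely but unproven. You can probe it by comparing recovery of the two-gene construct on defined medium and LB.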